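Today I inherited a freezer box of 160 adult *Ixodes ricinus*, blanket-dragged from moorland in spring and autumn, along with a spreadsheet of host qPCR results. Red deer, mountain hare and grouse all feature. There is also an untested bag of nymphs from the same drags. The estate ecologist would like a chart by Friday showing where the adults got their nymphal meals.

Can I actually draw that chart? Each adult has eaten twice, and midgut cells can keep larval blood remnants across both molts. With laboratory feeding, that first meal turns up about as often as the second, and it may be the only one detected. So a hare-only adult does not tell me that a hare fed the nymph. Hare plus deer could be two true meals, and I will keep both if the blanks are clean and cross-reaction is ruled out.

My caption must read "larval or nymphal meal, stage unresolved." The untested nymphs will give me larval hosts. For nymphal hosts, I need to request ticks taken off animals.

I will run triplicates, count a host once per tick, and plot its fraction of all host detections, keeping stages apart. I will also compare seasons cautiously, since detection fades after molting at rates that can differ by host.

Carryover rests on little data, and labs differ. I should try our assay on adults raised on two different bloods.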